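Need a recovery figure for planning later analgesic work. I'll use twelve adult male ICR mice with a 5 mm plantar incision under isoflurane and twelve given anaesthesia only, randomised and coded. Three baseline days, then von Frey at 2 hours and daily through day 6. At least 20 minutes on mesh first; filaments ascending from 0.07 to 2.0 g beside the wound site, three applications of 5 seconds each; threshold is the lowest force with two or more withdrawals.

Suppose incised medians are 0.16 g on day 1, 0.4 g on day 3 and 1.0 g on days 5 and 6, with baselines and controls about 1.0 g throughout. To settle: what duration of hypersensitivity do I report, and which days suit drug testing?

Could daily probing itself have shaped this curve? Sensitisation would pull control thresholds down, and habituation would push them up, imitating recovery. The anaesthesia-only mice receive the same testing schedule and stay at about 1.0 g, with room to move either way, so neither is happening appreciably. A few brief applications once a day are also minor beside the incision, and the incised mice level off at baseline. The curve can be read as recovery.

Thresholds are about sixfold below control on day 1, 2.5-fold below on day 3, and level by day 5. Day 4 will show whether the last affected day is 3 or 4. Confirm the group differences with an ordinal or rank-based repeated-measures analysis, since filament forces are discrete.

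Report mechanical hypersensitivity lasting at least 3 days and resolved by day 5. Test drugs on days 1 to 3, preferably day 1 for single doses because it leaves the most room for reversal. Days 5 and 6 leave no hypersensitivity to treat.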